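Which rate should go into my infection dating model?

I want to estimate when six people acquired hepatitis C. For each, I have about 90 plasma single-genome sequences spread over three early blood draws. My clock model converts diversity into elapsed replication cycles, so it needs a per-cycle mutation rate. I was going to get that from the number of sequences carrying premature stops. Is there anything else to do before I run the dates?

Best answer: Check how many separate mutations those sequences represent. A genome with a stop can leave descendants, probably because intact neighbours in the cell supply its missing proteins. Tallying descendants makes your clock too fast and your infections too recent. A rate inflated by a third shortens the inferred durations by about a quarter.

Begin by looking for excess G-to-A changes at tryptophan codons in APOBEC3 contexts. If you see that signature, give those sites their own rate, since their repeats may be independent.

For the other sites, combine each person's three draws. Stops sharing a position and substitution count as one event unless they clearly arose in separate founder lineages. At 90 sequences, chance matches are negligible. Add the events across people to get N, then use μ = 3N/T. Here T totals the possible single-base stop-creating changes over every sequence, including identical ones.

Carry an exact Poisson interval into the dates, since sampling uncertainty may exceed the correction, and rerun them with the raw count. Even stops seen once can be inherited, so the durations may still run short.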